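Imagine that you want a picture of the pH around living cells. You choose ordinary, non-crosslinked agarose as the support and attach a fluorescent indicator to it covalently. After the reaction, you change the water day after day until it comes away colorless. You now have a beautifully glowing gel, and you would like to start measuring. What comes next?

You purify it, because much of that glow may be loose dye, which agarose can retain through weeks of washing. Before adding cells, dissolve the polymer completely in DMSO, bring it back out with acetone, and leave the solid in acetone overnight. Rinse it, dry it and cast it again. Now bleach a small spot and watch. Attached dye cannot move in, so returning light betrays free dye. We call this fluorescence recovery after photobleaching. Try several spots, give one an hour or two, and trust your gel when they stay dark.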